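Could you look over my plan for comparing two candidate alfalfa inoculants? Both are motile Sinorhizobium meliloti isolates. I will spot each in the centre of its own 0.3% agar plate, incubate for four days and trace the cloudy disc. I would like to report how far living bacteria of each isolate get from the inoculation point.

Your tracing may underestimate their reach. Around Bradyrhizobium diazoefficiens USDA 110 swimming four colonies to a plate, clear agar 4 mm beyond the edge holds about 10⁷ CFU/ml.

Sample about 16, 8, 4 and 2 mm outside each disc, working inward with fresh tips. Disperse 100 µl of agar in 900 µl of sterile water and drop plate tenfold dilutions. Include an uninoculated plate and agar spiked with known cell numbers. Sample farther out if the outermost count exceeds the blank. Provided spike recovery is good, compare the isolates by their farthest counts clearly above that blank.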